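# False hotspots from air pockets in gas-detector autoradiography

When counting radioactive particles in resin sections with a high-voltage gas detector such as the BeaQuant, it is natural to treat every spot above background as a grain. But in epoxy sections around 700 µm thick containing Cs-134 particles in quartz, surface air pockets far from known particles also give weak hotspots. Moving the sample cannot rule them out, because pockets travel with it. Energy spectra also appear not to separate artifacts from particles, though that is less certain.

Timing does separate them on average. Over runs of about one to three days, Cs-134 and low enriched uranium particles count steadily. Air-pocket counts rise for about 4–10 hours and then level off, while dust and electronic artifacts fade. Both artifact types are much more erratic than particles.

Charge building up in the pockets is a possible explanation for the rise, but it isn't established, and the whole thick section could be charging instead. Don't assume that real grains in a thick section will stay flat.

Polish sections to below about 100 µm, where air pockets give almost no false hotspots, though dust and electronics still may. Start there with similar resins and gas detectors too. The limit is approximate, but treat any thicker section as at risk.

To screen a run of about a day or more, divide it into 25 equal time bins and plot the fraction of each spot's counts in each bin, keeping the early hours. This works for groups of spots, but its accuracy for single spots isn't established. Overlaying an electron microscope image shows which spots sit on voids.

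The time check needs timestamped events, so it does not apply to film or phosphor screens. Don't assume the same shapes with other detectors, voltages or resins, or in runs of only a few hours. Real particles also fade if their half-life is comparable to or shorter than the run. Radioactivity sorbed on minerals can count as steadily as particles do, so elemental mapping remains useful for confirming them.

Before counting weak spots in a thick section, plot time profiles from the same run for a few confirmed particles, including faint ones, a few visible pockets far from particles, and an intact blank area. Treat a rising spot as a probable air-pocket artifact, and leave it out of the particle count, only if the pockets rise while the particles and blank stay flat.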